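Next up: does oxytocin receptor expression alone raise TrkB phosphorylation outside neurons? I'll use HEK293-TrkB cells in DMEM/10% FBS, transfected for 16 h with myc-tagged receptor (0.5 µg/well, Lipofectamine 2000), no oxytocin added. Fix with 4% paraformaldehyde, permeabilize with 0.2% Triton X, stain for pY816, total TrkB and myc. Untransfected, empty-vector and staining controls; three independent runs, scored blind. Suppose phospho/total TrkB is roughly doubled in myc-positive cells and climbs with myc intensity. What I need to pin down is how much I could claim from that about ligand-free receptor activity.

The straightforward reading is that receptor expression raises TrkB Y816 phosphorylation without added agonist. Normalizing to total TrkB accounts for abundance, the controls cover transfection and staining, and the rise with myc supports dependence on receptor level.

Could the cells be supplying their own oxytocin? They would have to express the precursor, cleave and amidate it, and release enough to approach the roughly nanomolar range in which the receptor responds. HEK293 cells are not specialized peptide-secreting cells and have little of the required processing machinery, and any trace released would be diluted into the medium. Oxytocin from 10% serum should be roughly picomolar at most. Neither source plausibly explains a doubling.

The reading stands. I can claim that oxytocin receptor overexpression is sufficient to roughly double phospho/total TrkB in these non-neuronal cells, in an expression-dependent way and with no oxytocin added. That supports a ligand-independent effect of the receptor. Whether it works through constitutive G-protein signalling or association with TrkB, and whether it occurs at native receptor levels, are questions for the next experiments.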